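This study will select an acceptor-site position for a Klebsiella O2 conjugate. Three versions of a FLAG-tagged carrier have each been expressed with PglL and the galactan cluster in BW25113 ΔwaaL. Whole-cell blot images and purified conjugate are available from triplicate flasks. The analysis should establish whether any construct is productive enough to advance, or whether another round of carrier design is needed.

All three constructs share a K-12 host whose residual O-antigen genes could limit glycosylation, although it makes no O-antigen and lacks WaaL. Ranking carriers alone would miss this. We will first calculate ladder/(ladder + unmodified carrier) from unsaturated, background-corrected images. High conversion is possible in such hosts and will justify keeping ours. Low conversion will prompt deletion of wbbH through wbbL, retaining wecA, before any redesign. For this enzyme and glycan, yield can improve by about an order of magnitude. We will check our carriers by comparing conversion and conjugate sugar per litre in identically induced hosts.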